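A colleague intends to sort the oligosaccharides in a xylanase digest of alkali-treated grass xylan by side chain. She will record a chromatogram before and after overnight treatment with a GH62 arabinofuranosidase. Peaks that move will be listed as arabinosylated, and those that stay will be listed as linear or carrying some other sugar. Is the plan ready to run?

Some of these fragments are likely to carry arabinoses on consecutive xyloses, and there is a GH62 that leaves such pairs intact for a whole day while removing lone arabinoses. It also fails on a fragment with 4-O-methylglucuronic acid one xylose nearer the reducing end. Her second list could therefore contain arabinosylated material.

The main repair is a parallel digest with GH51, a family with at least one member that removes these residues. She should give separate portions 2 μM of either enzyme for 24 h at 21 °C and keep a third untreated.

Because findings vary from lab to lab, she should also treat a mixture of two xylotetraose standards, one with a lone arabinose and one with an adjacent pair, and watch each substrate disappear. If only the pair survives GH62 and neither survives GH51, crowding becomes her first interpretation of GH51-only peaks, to be confirmed by tandem mass spectrometry. Otherwise, the digests cannot tell her about spacing.

I would approve the plan with the GH51 portion and the standards added.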